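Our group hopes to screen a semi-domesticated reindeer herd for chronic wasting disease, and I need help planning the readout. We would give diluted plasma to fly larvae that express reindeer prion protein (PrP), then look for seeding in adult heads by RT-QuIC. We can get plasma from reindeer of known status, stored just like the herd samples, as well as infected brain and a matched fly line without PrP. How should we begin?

Begin with the known donors, and watch the living flies too. Infected white-tailed deer blood makes deer-PrP flies lose climbing ability and die early without turning their heads RT-QuIC positive. Should reindeer plasma do the same, your screen would overlook carriers.

Give both lines coded known plasmas, buffer and 1:100 infected brain. Repeatedly test three groups of 15 age-matched, mated females per treatment. After tapping down and a fixed wait, calculate (N + top − bottom)/(2N) from the total and the counts in fixed zones. Note deaths three times weekly for log-rank comparison, and assay heads at 40 days.

If infected plasma harms only PrP flies without seeding, adopt climbing and survival. If it seeds too, examine more donors before trusting RT-QuIC.

"How much can we trust climbing, and what if it doesn't work?"

It separates infected from uninfected white-tailed deer, though less clearly early in infection, and it comes with no established error rates. Try a per-vial climbing slope with a cutoff from known reindeer, then challenge it with a separate blinded panel. Confirm positives by tissue immunohistochemistry. If infected plasma does nothing, the brain control fails, or uninfected plasma or non-PrP flies show harm, halt the fly screen and test the herd's lymphoid tissue while you troubleshoot.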